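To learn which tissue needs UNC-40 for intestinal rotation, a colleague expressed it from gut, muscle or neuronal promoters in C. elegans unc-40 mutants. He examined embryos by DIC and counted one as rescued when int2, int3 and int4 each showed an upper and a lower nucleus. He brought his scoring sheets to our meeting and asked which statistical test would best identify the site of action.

My review was that the rescue calls must be redone before any test. Cells that stay left and right can still have upper and lower nuclei. Almost no unc-40 embryos rotate all three rings, yet by nuclei the defect looks minor, so an inactive transgene could appear to rescue.

I recommended crossing contrasting intestinal and general membrane reporters into every line. He should image about every eight minutes from before rotation, which starts near 340 minutes, and score transverse slices at 395–440 minutes. The ventral neurons and the hypodermis between the dorsal muscles give the midline. A ring has turned only if both cell boundaries have left that line in the same rotational direction, producing a dorsal and a ventral cell.

Rescue also requires that the original right cell goes dorsally, because mutant int2 sometimes turns unaided, usually backwards. Siblings lacking the transgene should show almost universal int3 and int4 failure. Once they do, he can compare each line, ring by ring, with those siblings and with stage-matched wild type.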